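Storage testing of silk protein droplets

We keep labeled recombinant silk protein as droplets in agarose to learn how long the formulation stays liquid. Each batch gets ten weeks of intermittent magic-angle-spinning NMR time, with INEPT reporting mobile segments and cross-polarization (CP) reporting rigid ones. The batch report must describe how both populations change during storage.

1. Acquire both spectra straight after packing and repeatedly for two days. Solid can appear within hours, so even the first point may contain some.
2. Fit each signal independently, without forcing INEPT to decay. It may dip slightly, then grow and sharpen over weeks despite accumulated solid, probably because the protein still in the liquid tumbles faster.
3. Continue weekly after CP flattens, because INEPT may still be rising. Allow about 10% intensity uncertainty between sessions.
4. Record linewidths and both transverse relaxation times, T2H and T2C. Divide INEPT area by exp(−tH/T2H − tC/T2C), using the total proton and carbon transfer delays tH and tC. This estimates the relative mobile population, whereas raw area can rise even as that population shrinks.
5. Confirm that droplets persist, and run gels on supernatants of parallel samples. Fragments suggest proteolysis and a strengthening intact band suggests dissolution, either of which could also narrow lines.
6. Establish the pattern for each formulation. Findings differ among laboratories, and silk that solidifies throughout may show no rise.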